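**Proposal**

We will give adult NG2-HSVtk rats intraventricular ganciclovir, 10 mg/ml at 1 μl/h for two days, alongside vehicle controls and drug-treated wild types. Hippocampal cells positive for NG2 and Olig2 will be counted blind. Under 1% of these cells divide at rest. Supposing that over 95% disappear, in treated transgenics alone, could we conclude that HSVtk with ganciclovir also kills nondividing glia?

**Review**

General drug toxicity is the obvious objection, and the treated wild types cover it.

The inference, however, uses a state measured before treatment to classify cells at their death. In a population that replaces its losses, killing the few dividing members can bring the others into division. A strictly selective agent could then eliminate nearly everyone.

NG2 glia proliferate when their neighbors are lost, and this pump keeps the drug waiting for them. Many cells that were resting at surgery would probably be cycling when they died. The applicants would be claiming a new mode of killing from a result that the familiar one can explain.

The proposal should state near-complete ablation as its expected outcome. In this line, 240 μg daily can remove around 85% of hippocampal NG2 glia within a day and more than 99% within two. Findings vary between laboratories, so the applicants should establish their own time course. I recommend giving BrdU during infusion and collecting a group within the first day, while cells remain. Recruitment should appear as increased labeling of NG2 glia over vehicle controls, although that would not prove that every killed cell had divided.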